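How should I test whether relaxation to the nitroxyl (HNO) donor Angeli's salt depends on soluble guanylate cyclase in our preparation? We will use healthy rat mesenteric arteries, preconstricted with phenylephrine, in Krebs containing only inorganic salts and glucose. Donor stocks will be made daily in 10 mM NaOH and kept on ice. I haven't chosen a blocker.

Decomposition of the stock is the usual concern, but cold, fresh alkali takes care of that. You also have a reactive messenger that could change identity in the bath. Without a metal chelator, the HNO scavenger cysteine can fail to inhibit Angeli's salt, probably because copper converts HNO to nitric oxide.

That misleads you only if your conclusion depends on telling those two apart. You are asking about an enzyme through which both act, so conversion would leave the answer unchanged.

Keep your buffer and use the cyclase inhibitor ODQ, which reduces responses to both. Incubate paired segments with 10 µM ODQ or vehicle for 30 minutes, match their preconstriction, and record full curves. A rightward shift or lower maximum indicates dependence on the cyclase.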